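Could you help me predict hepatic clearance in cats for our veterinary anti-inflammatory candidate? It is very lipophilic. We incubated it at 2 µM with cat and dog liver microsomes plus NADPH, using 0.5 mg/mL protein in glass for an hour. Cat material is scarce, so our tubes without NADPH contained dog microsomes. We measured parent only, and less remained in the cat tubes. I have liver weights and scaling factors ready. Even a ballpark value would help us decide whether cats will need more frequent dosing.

Your cat incubations have only a dog control, and any clearance prediction would rest on that subtraction. Non-metabolic loss can differ between preparations by tens of percentage points, even in glass at matched protein. All the apparent cat turnover could be background, so I cannot give a ballpark value. For now, report parent recovery and state that the fraction metabolized is undetermined.

The evidence for such differences is sparse and supplies no correction factor. Use your remaining material as follows.

1. Run cat and dog microsomes in replicate, each with and without NADPH, alongside a microsome-free blank. The cat control is the most important addition.
2. Measure parent at time zero and at several later times, including early ones. Compare it with the amount added to expose immediate loss.
3. Minimize plastic contact and extract every sample identically. An equal volume of acetonitrile may not recover everything.
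4. For each species and time, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call it unresolved if it lies within replicate scatter.
5. If background or scatter rivals depletion, rely on metabolites quantified with authentic standards, checking your stock for metabolite impurities first. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. This is a lower bound, because products may be missed or adsorbed.
6. Take rates only while product rises linearly, finding that interval separately for each species.
7. Check that products roughly account for depletion. Report any large gap as unexplained loss, and list the measured concentration beside the nominal 2 µM.

Apply your scaling factors once you have a resolved rate. Parent depletion will serve if it clearly exceeds the loss in reproducible controls from the same preparation. Until then, these data give no basis for dosing cats more often.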